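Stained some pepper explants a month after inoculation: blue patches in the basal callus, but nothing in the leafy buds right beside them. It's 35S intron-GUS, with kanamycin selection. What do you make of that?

Most likely the callus is transformed and the buds are escapes. That's common in pepper, where the cells that take up T-DNA often aren't those that regenerate. The intron rules out bacterial staining, and expression after a month suggests integration.

- To check for poor substrate penetration, slice a few buds, vacuum-infiltrate with X-Gluc, stain overnight at 37°C and clear in ethanol.
- If they stay white, PCR fresh buds, including a vir gene check for Agrobacterium. Negatives are escapes, while clean positives suggest silencing or chimerism.

Keep the remaining explants, trim off early buds and subculture fortnightly, screening later buds from the callus. Next time, use the lowest kanamycin dose that stops uninoculated explants budding (test 50 to 150 mg/L), with cut edges touching the medium. If only callus transforms again, the cells under selection may need different hormones, though that's uncertain in pepper. Compare auxins (such as IAA and IBA) at closely spaced doses on inoculated explants through to shoot formation, counting blue shoots. Failing that, try another genotype.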